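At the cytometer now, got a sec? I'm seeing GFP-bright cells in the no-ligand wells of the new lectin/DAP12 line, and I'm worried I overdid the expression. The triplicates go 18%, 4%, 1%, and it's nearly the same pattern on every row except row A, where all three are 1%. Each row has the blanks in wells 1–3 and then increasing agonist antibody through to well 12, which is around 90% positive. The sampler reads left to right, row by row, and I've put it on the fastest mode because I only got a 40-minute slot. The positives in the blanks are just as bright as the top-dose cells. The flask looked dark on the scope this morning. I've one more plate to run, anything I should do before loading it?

That looks like carryover from well 12 into the next row's blanks. Row A has no top dose before it and is clean, while elsewhere the positives wash out over three wells and are as bright as stimulated cells. Your real background is about 1%, which fits the dark flask, so nothing here suggests you overdid the expression.

Before loading, run a quick clean and flush, then check that buffer gives almost no cell events. Switch out of the fastest mode and add a rinse between wells if time allows. Check the estimated run time first, because standard mode may not fit your slot. You can recover some time by collecting just 2,000 to 3,000 cells per well, which is enough for a response this large.

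If that's still too slow, stay in fast mode and read by columns, so all the blanks go first and the doses ascend. If the order is fixed, acquire columns 1 to 3 as their own run, then the rest, rinsing between rows so the carryover doesn't land in your lowest dose instead. An easy way is to refill the finished blank wells with clean buffer and run the whole plate, letting them serve as washes.

For a quick confirmation, run buffer straight after a top-dose well from the first plate. Any bright cells there have come from the sampler. You could also reread an 18% blank after cleaning, which should now be near 1%. If it stays high, cells were deposited in the well or it was contaminated during pipetting, so check fresh cells from the flask.

If you run out of time, keep the plate cold and dark for a slot later today. For the first plate, flag the blanks in rows B onwards as affected by carryover and use row A as your baseline. The dose curves should be usable, since the contamination has cleared by well 3.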